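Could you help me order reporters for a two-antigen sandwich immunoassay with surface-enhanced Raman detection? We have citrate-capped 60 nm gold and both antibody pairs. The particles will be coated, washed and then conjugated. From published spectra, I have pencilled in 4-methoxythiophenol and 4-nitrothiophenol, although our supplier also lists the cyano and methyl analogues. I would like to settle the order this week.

Keep nitro, but replace methoxy with cyano. A spectrum cannot tell you whether the coated gold will stay suspended. Thiols displace the citrate whose charge holds particles apart, and the charge that remains tracks the substituent's Hammett constant, σp.

1. Shortlist by that constant. Nitro (0.78) and cyano (0.66) withdraw electrons and preserve charge. Methyl (−0.17) is borderline. Methoxy (−0.27), although polar, could cost you most of the batch at the wash.
2. Confirm spectral separation among the leaders. Their bands at 1336 and 2225 cm⁻¹ are easy to resolve.
3. For each fresh tag, mix 2 µL of 2 mM thiol in acetonitrile into 1 mL of gold (2.6 × 10¹⁰ particles) in 2 mM borate, pH 8.5. Rotate for five minutes, pellet and resuspend in 1 mL of the buffer.
4. Before committing antibody, confirm that the washed tags are red and absorb as strongly near 539 nm as washed, uncoated gold.

Keep that last check, because the evidence for the ranking covers only a narrow set of conditions.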